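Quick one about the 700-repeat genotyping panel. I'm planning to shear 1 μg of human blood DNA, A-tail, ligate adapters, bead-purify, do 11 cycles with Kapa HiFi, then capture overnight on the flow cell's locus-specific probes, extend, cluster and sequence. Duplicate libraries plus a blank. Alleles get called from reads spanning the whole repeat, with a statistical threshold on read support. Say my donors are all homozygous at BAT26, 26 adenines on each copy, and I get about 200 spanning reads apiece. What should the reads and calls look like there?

The main thing to size up is polymerase slippage, because a run of 26 adenines is about as slippery as templates get. Proofreading does little against it, since a looped-out base within the run leaves the 3′ end correctly paired. At a rough estimate of several percent slippage per copying event, 11 cycles will change the length of a sizeable share of molecules, mostly by shortening them. Probe extension, clustering and reading through the homopolymer add further error.

That is enough to affect your calls. Among 200 reads, the 25-base product should have dozens, and the 24-base product may too, easily passing a threshold meant to reject occasional errors. More depth only strengthens their support. The duplicates will stutter alike and agree, while the blank has no template to reveal the problem.

I'd drop the amplification, using full-length adapters and more input if needed, and fit a stutter model for this locus from DNA of known genotype. Even then, alleles one base apart may be hard to resolve.

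As planned, expect a ladder of lengths in every donor, peaking at or just below 26, tailing through 25, 24 and 23, with fewer reads at 27. Your homozygotes will often be miscalled as heterozygous, such as 25/26, or as having more than two alleles.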